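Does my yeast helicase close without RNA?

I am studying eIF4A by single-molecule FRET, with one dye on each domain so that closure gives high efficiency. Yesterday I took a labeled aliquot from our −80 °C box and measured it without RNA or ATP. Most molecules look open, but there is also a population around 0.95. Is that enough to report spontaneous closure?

Repeat it with newly labeled protein that has never been frozen. In EF-Tu, thawing labeled samples sometimes produces a population at 0.9–1 that mimics the compact state, even with glycerol and flash-freezing. That isn't established for eIF4A, so compare directly. Measure fresh replicates without ligands, and count the fraction of doubly labeled molecules above 0.9. If your thawed sample exceeds that by more than the replicate variation, use fresh protein for your claim. Check each frozen backup separately, because one good tube cannot vouch for another.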